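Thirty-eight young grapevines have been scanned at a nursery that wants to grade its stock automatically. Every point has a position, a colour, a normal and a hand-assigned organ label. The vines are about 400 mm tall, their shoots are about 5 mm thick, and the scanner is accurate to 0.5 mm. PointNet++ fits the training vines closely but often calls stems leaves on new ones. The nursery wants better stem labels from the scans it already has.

**1. How much coordinate jitter should be tried?**

Go far beyond scanner error, since 0.5 mm may do almost nothing. With vines scaled to unit height, try σ = 0, 0.02, 0.04, 0.08 and 0.12, equivalent here to 0, 8, 16, 32 and 48 mm. Compute normals first. Each time a training vine loads, add independent Gaussian noise to every coordinate, with clipping off. Colours, normals, labels and evaluation clouds stay as they were.

**2. Why might noise much wider than a shoot help?**

It probably prevents the network from memorising positions and pushes it towards the intact colours and normals. That explanation is untested. With coordinates alone, or normals recomputed after jittering, heavy noise might do harm.

**3. How should the winning value be chosen?**

Ignore how ruined the vines look. Average validation stem F1 across several seeds, extend the range if it is still rising, and pick within the plateau. Stems may gain around 15 points while the class average moves much less. Check that held-out loss stops climbing, and confirm on untouched vines.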